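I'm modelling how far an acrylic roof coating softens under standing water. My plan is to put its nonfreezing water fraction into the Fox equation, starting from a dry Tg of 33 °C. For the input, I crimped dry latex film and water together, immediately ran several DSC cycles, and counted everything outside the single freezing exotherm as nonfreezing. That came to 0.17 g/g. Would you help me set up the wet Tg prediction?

The usual move is to convert that figure directly to a weight fraction, but it describes briefly wetted film, whereas your roof stays wet for days. Cycling probably leaves water too little time to diffuse in. Total bound water may be only half to five-sixths of its soaked value, and freezing bound water may not appear, so the split your model needs is unreliable.

Replace the input first. Give preweighed dry film seven days in a generous volume of deionized water, monitoring spare pieces for a mass plateau. Then weigh and seal it. After heating, cooling and heating across −60 to 60 °C at 5 °C/min, integrate the next cooling trace near −20 °C and from −40 to −50 °C.

Divide each heat by its crystallization enthalpy, remembering that 334 J/g undercounts supercooled water. Subtract both masses from total water and divide by dry mass to get nonfreezing content, n.

Now use w = n/(1 + n) and 1/Tg = w/Tg,water + (1 − w)/Tg,dry, in kelvin. Check this estimate against a soaked film's measured transition.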